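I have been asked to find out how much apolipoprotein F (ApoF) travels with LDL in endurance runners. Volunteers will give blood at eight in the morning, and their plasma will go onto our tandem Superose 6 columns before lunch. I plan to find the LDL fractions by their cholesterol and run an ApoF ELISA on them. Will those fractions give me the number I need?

I would need more than those fractions if this were human plasma kept at −80°C beyond two months. During long storage, ApoF fades from the LDL peak and a peak near 96 kDa appears, so I would add the two as an estimate. But my samples go from arm to column in one morning, and no storage shift can have occurred. I will multiply ApoF concentration by volume for each LDL fraction, total the amounts, divide by the plasma volume loaded, and report that as LDL-bound ApoF.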